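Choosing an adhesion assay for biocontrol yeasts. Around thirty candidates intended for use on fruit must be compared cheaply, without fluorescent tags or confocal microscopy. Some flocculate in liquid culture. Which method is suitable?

I'd use a wash-off assay on fruit peel discs, scored by colony counts, with a deflocculation step before counting. It tests the waxy surface the yeasts must actually stick to, whereas the usual crystal violet assay measures binding to polystyrene and can mistake settled flocs for adhesion.

Wash the cultures and adjust them to about 10 million cells per mL, counting an aliquot dispersed in 50 mM EDTA at pH 8, since optical density is unreliable with flocs. Keep EDTA out of the inoculum itself. Spot 20 µL onto 10 mm discs from unwaxed fruit and leave them in a humid box for two hours at room temperature. Rinse half the discs identically, for example three times for 30 seconds in 5 mL of water at 100 rpm, preferably peel side down so loose flocs fall away. Leave the others unwashed.

Recover cells from both sets by vortexing with glass beads in buffer containing EDTA and 0.05% Tween 80, then spot dilutions onto YPD agar. Express adhesion as washed counts divided by unwashed counts for each strain, which largely corrects for differences in inoculum and recovery. Use three discs per treatment on three separate days, with uninoculated discs and a common reference strain. Batches of ten strains are manageable.

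Pilot this with your worst flocculators. EDTA disperses calcium-dependent flocs but won't separate chains or pseudohyphae, so check the suspensions under an ordinary microscope. Also press a few extracted discs onto agar, because heavy growth warns that you're undercounting the strongest adherers.

If clumps persist, compare stained area on rinsed, wax-coated slides by brightfield microscopy and ImageJ. Crystal violet plates are useful if you need a faster first pass, but confirm the ranking on peel before discarding candidates.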